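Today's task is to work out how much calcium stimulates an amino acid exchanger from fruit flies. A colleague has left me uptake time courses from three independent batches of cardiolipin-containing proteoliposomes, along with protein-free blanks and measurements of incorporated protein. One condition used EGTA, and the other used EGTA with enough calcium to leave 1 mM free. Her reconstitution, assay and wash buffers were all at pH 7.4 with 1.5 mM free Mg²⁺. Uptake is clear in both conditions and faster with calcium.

Free magnesium was the same in both conditions, and it was there from the moment the membranes formed. That settles the concern I would otherwise have about cardiolipin and EGTA together. When a chelator leaves anionic vesicles in low-salt buffer with no divalent cations, transport can fail, and calcium then seems to activate the protein simply by rescuing the membrane. These vesicles always had their counter-charges, and they transport perfectly measurably in EGTA. There is no reason to redesign the buffers or repeat her work.

I'll do the ordinary analysis. For each time course, I'll subtract the matching blank, fit the early linear portion and divide the slope by the moles of incorporated exchanger. Within each batch, I'll divide the rate with calcium by the rate without it. Then I'll report the geometric mean of the three ratios with a confidence interval, treating batches as the replicates.

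That gives the fold stimulation I was asked for. Identifying the part of the protein that mediates it would be a separate project with mutants.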